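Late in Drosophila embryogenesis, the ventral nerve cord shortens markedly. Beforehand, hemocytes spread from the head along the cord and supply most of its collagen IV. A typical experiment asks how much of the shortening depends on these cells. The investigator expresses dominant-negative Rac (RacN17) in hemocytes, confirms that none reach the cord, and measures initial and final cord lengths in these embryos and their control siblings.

Taken at face value, this comparison overstates the need for hemocytes. Cells stranded in the head keep depositing collagen IV there, the gut herniates, the cord deforms, and shortening fails more severely than when hemocytes are absent.

Eliminate the cells instead, using a serpent allele that prevents their formation, and confirm their absence throughout the embryo, including the head. Calculate S = (initial length − final length)/initial length at matched ages. Dependence is 1 − S(depleted)/S(control). Evidence for the bias rests on few embryos, so image both genotypes together to gauge its size.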